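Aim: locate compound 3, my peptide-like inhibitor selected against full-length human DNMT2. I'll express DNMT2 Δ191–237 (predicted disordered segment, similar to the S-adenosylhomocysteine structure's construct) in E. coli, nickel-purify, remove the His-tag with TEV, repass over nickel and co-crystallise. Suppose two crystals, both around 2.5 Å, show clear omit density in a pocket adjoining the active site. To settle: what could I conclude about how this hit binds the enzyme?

Your hit was selected against the full-length enzyme, so the first question is whether deleting residues 191–237 could change where it binds. To mislead you, the segment would have to supply much of the real site or reshape the pocket. That seems unlikely: it is predicted to be disordered, a similar construct folds and binds S-adenosylhomocysteine, and losing the real site would more probably give no density than a well-ordered ligand beside the active site. Additional contacts with the segment remain possible, and similar affinities for the two constructs would show that they matter little.

The lattice could also help hold the ligand in place. Two crystals of the same form would share that effect, so inspect the neighbouring molecules. It would undermine the site only if a neighbour supplied a substantial part of the binding surface, and nothing you describe suggests that.

You could conclude that compound 3 binds the folded catalytic core in a pocket adjoining the active site, that the deleted segment is not required for this binding, and that this is very probably its site in full-length DNMT2. At 2.5 Å, clear density should define its overall pose, contacting residues, likely hydrogen bonds and any sizeable loop movements relative to the S-adenosylhomocysteine structure, although fine geometry and waters will be less certain. Superposition will suggest whether it obstructs the cofactor or tRNA, or acts by rearranging the site, but calling the inhibition competitive or allosteric needs competition or kinetic measurements.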